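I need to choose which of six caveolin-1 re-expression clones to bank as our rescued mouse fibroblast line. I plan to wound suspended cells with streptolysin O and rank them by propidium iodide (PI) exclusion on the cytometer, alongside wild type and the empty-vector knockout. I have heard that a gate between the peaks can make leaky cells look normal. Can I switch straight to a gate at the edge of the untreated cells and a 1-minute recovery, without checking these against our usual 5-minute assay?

No, run the comparison first. Findings vary among laboratories, and a pilot on your two control lines will show whether either change helps you.

The effect you heard about does occur. After mild wounding and 5 minutes of recovery, caveolin-1 knockout fibroblasts can match wild type in their bright fraction even though their dim peak has moved upward. Those cells most likely have not sealed completely, yet a valley gate passes them. If your empty-vector control scores as normal, a clone with no rescue could too.

1. Give wild type and empty-vector cells 0, 50, 100, 200 and 300 ng/ml of the toxin batch you will use for the clones. This range matters most, because one mild dose can leave you with no gap to rescue.

2. Bind on ice for 5 minutes. Warm parallel tubes to 37 °C with calcium for 1 or 5 minutes, then return them to ice.

3. Add PI to 50 μg/ml, wait 5 minutes, and record at least 10,000 cells per tube.

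4. Include calcium-free tubes, with at least one dose that leaves some cells unstained. If the lines differ in wounding or in no-toxin background, match these before reading anything as repair.

5. Overlay the histograms. Calculate PI exclusion from each file using both the valley and the upper edge of the no-toxin population. Where shifted or intermediate cells sit beneath the valley, the edge gate is the first change worth trying.

6. Repeat on separate days. Adopt the edge gate or the short recovery only if it consistently separates the controls where your usual settings fail. If the readouts agree and the dim peaks stay on baseline, keep your existing settings.

Then run all six clones across the doses with the same controls, and bank the one that most consistently follows wild type where the empty-vector cells fall behind.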